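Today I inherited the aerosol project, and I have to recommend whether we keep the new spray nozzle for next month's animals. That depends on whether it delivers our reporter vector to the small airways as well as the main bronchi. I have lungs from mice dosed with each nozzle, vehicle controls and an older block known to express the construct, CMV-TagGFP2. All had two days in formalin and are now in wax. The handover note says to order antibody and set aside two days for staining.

The nozzle decision needs a map of expressing airways, and I may be able to get one this afternoon. The note assumes that embedding has killed the fluorescence. With this promoter, though, cells may hold so much TagGFP2 that the surviving portion is enough. I need to look before any heat retrieval, which could finish it off.

I'll take 5 μm sections at comparable levels from every group, with a neighboring spare for each. They go on the hot plate at around 60°C only until the wax melts. Next come two lots of xylene at 3 minutes each, followed by about 3 minutes each in 95% ethanol, 75% ethanol and distilled water. Then I'll mount straight into Vectashield with DAPI, with no blocking or antibody.

On the widefield, I'll choose large and small airways by DAPI and capture the FITC channel without delay. The brightest cells should sit just short of saturation, and that exposure stays fixed for both nozzles and the vehicle lungs. A real positive must have a cell's outline and clearly outshine the same structure in a control. If it lights up in red too, it's probably autofluorescence.

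What could mislead me? Dark small airways might contain dim cells, and I could reject a good nozzle over them. I'll stain the spares wherever the signal is missing or uncertain, or if we end up needing full cell counts.

I also can't assume that this works in our hands. The support is qualitative, the fraction retained is unknown, and other labs report mixed outcomes, with some bright reporters going dark in paraffin. So I'll still order the antibody and compare direct and stained neighbors from the older block. The same distribution would back my map. Many more stained cells would mean that my recommendation should rest on immunostaining.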